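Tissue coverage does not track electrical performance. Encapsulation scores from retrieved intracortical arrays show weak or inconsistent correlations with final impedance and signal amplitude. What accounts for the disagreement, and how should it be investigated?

The likeliest explanation is that explant coverage poorly represents the recording interface. It records what stayed attached during removal, sometimes including normal pia, whereas amplitude depends on living neurons within roughly 100 microns of each tip. Material failure also confounds impedance: tissue and metal loss tend to raise it, while leaking insulation lowers it. Whole-array averages then obscure local relationships.

I would first rescore individual electrodes, separating tips from shafts and base, and match them to longitudinal impedance, noise and amplitude, accounting for clustering within arrays. Next, image the tissue. Vessels matching a pre-insertion photograph indicate pia, which should not count as scar, though both may be present. Large late spikes there suggest it covered the tips only at removal. Then digest the tissue away and compare saline impedance spectra before and after, followed by electron microscopy. Abnormalities that persist after cleaning implicate the device. Where cortex is available, NeuN and GFAP staining can reveal the neuronal loss and scar left behind.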